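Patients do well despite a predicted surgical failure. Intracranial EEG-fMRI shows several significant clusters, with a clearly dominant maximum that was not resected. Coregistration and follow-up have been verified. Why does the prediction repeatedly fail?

Most likely, your rule predicts failure whenever the maximum is spared, even if a weaker cluster was removed. The highest statistic shows where BOLD is most reliably detected, which can be a propagation site, especially when electrode dropout reduces the source to a secondary cluster.

Check whether a secondary cluster was resected and whether that region had usable EPI signal, particularly within about 2 cm of contacts. Treat removal of a weaker cluster, or just the main cluster's edge, as indeterminate rather than favourable, and suggest a poor outcome only when no significant cluster was resected. This distinction may not hold at every centre, so check these groups' outcomes separately and at other thresholds.

Then remodel using only focal spikes from the seizure onset contacts, allowing earlier haemodynamic peaks. If the maximum moves into the cavity, pooled events or response timing were probably misleading you.

Next, consider whether the maximum should have qualified. Default mode deactivations and peaks over large veins can dominate a map without localising the focus. Check sign and anatomy, and apply any exclusions to all patients, blind to outcome.

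Surgery may also have disconnected the region without removing it. Look at the postoperative white matter, with tractography if available, and score disconnection separately. Peaks within about 10 mm of the cavity deserve their own category too, given BOLD's limited precision.

Finally, compare seizure freedom rates with the maximum removed and with every cluster retained. Even a useful marker will often wrongly predict failure when most patients do well. If the rates remain similar, stop predicting failure from the map alone, and use it to prompt review alongside seizure onset and structural imaging. Any revised rule will need testing in fresh patients.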